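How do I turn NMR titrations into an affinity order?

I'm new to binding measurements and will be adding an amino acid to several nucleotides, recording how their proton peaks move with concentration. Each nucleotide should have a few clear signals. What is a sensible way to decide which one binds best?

Give each signal its own fit first, because protons on one nucleotide can yield Kd values different enough to swap your order.

Do large, plateauing shifts disagree? Then publish those values separately. If all agree, or the exceptions are small or nearly straight, rank using one Kd fitted across each nucleotide's signals, with their spread alongside. That approach is well supported for cyclodextrins and proteins, while its accuracy for your system remains open.

Leave out each proton in turn. Claim only differences that beat their uncertainty and hold whenever a well-constrained curve is left.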